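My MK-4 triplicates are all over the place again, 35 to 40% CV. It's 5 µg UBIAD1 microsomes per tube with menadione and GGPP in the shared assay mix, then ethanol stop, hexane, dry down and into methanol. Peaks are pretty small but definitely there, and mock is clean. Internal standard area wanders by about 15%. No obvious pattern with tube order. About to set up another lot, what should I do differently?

My best bet is uneven delivery of the microsomes. At 5 µg you're probably pipetting a microlitre or so of a suspension that clumps and settles, and 15% variation in recovery can't explain a 35 to 40% CV.

For the next lot, resuspend the thawed stock with about ten gentle passes through a 25G needle or a fine tip. Dilute it in cold buffer so that each tube gets at least 20 µL, and remix before every addition. I'd also go up to 25 µg per tube, checking that product rises roughly in proportion.

Three other things could be contributing, in this order:

- Small peaks integrate badly. Aim for at least ten times the noise, check the baselines by eye, and redissolve in less methanol if needed. If they stay small, see whether the shared mix contains magnesium, which can suppress MK-4 formation in microsomes. This varies between preparations, so test with and without it.
- The workup is a little loose. Add the internal standard in the ethanol stop, vortex with hexane for a full minute, dry only just to dryness, and redissolve thoroughly. Work in dim light and quantify by area ratio.
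- Menadione reduction may be uneven. UBIAD1 uses the hydroquinone, which reoxidises in air, so include fresh DTT at 1 to 5 mM and keep headspace and shaking identical.

To tell these apart in the same run, set up six replicates the new way. Stop another six, pool them, and split the well-mixed pool into six for extraction. Then inject one extract five times, and compare the CVs:

- If repeat injections scatter, the problem is signal size or the instrument.
- If injections agree but the split pool scatters, it's the workup.
- If only the separate reactions scatter, it's still the microsomes or incubation.

Around 10 to 15% between reactions is a reasonable target. If they remain the noisy step, Dounce the stock, start one bulk reaction and immediately divide it into tubes. Freezing the homogenised stock in single-use aliquots will help too, since repeated thawing encourages clumps.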